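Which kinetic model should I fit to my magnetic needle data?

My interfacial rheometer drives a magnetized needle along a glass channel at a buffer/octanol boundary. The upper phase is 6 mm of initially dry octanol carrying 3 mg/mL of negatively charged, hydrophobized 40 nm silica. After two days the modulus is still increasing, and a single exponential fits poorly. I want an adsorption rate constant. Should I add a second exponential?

Find out whether you are measuring adsorption before fitting anything. A needle feels material lying on the interface as well as material attached to it. Oil/water interfaces are usually negative and can repel your silica, while water dissolving into octanol appears to weaken the repulsion between particles. They can then clump, sink and build a deposit that keeps stiffening.

Two tempting checks won't resolve this. The Stokes velocity for single particles is only micrometers to tens of micrometers per day, but aggregates fall much faster. Presaturating the octanol exposes the particles to water immediately and may worsen the deposit. Do this instead.

1. Test the effect of water directly, which matters most. Prepare dispersions in dry, partly wet and saturated octanol, and in dry octanol over buffer. Keep them 6 mm deep in glass, like your channel, and record haze and supernatant concentration for the full two days.

2. Estimate the deposit in monolayers as N ≈ ΔcH/(0.6ρd), using the lost mass concentration Δc, oil depth H, particle density ρ and diameter d. At a density of 2,000 kg/m³, losing just a tenth of your silica would give nearly 40 monolayers.

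3. If wetter oil settles faster, begin with dried oil and fit only data preceding appreciable deposition. Amplitude sweeps taken afterward do not describe a film.

4. Compare pendant drop tension with a particle-free blank at several pH values, preferably with positively charged particles as a positive control. Lower tension supports adsorption if impurities are excluded. Unchanged tension alone leaves sparse adsorption open.

5. Read the results together. Haze, unchanged tension and a modulus without a plateau should be reported as probable sedimentation with no evidence of spontaneous adsorption.

The support for this explanation is indirect and limited to one silica/octanol system, and the presaturation effect is inferred from settling. Let step 1 set your own cutoff.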